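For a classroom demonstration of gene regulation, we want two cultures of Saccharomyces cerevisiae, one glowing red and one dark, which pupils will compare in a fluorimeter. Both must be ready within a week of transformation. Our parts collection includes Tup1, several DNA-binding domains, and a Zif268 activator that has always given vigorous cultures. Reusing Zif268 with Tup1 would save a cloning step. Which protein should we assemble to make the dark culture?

A genome of G base pairs offers about 2G binding positions, each matching an L-base site with probability 1/4^L. Expected matches therefore number 2G/4^L. With G at 12 million, Zif268's nine bases give roughly 90, while TetR's 19 give about 0.0001.

An activator may bind stray sites harmlessly, but a repressor could silence an essential gene. This mechanism is unconfirmed, yet Zif268–Tup1 can prevent usable colonies even at moderate expression, whereas TetR–Tup1 allows normal growth. Assemble nuclear-targeted TetR–Tup1, put four tet operators in the reporter promoter, and check growth against empty vector.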